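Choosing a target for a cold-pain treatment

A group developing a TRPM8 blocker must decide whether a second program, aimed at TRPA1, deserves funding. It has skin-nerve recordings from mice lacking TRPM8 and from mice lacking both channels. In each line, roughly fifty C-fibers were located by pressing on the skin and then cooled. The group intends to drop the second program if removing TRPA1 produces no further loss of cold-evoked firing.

A few vigorous fibers can carry much of a nerve's cold signal, and fifty units may include none of them. The upper limit for an unseen class is about 3/n, here 6%, even if it responds to pressure. Should TRPA1 act through such fibers, the lines could look identical and a useful target would be abandoned.

Before deciding, search both lines with cold itself. Keep rapidly superfused skin at 33–35°C, since cooler baths can conceal fibers with warm thresholds. While recording from fine filaments, move ice just above the corium without contact. Wherever brisk firing appears, ring the spot, verify a single unit, rewarm, and cool to about 7°C over 60 seconds. Then check mechanical sensitivity. Screen at least 100 filaments per line and report the fraction that were positive.

Compare response strength separately for each search, and take the percentage of responders from the pressure-located units alone. A strong class found only when TRPA1 is present argues for keeping the program. Such small counts are merely suggestive, so test those fibers with an antagonist before committing funds.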